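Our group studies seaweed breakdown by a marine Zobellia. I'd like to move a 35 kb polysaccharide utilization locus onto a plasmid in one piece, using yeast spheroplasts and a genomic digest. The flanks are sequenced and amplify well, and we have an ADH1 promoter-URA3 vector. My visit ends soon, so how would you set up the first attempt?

Spend a few extra PCRs on kilobase arms that bracket the entire marker cassette. Hooks of 50 bp between promoter and gene are cheaper but sometimes recover nothing, and that slot takes only about 130 bp. Abandoning counter-selection would leave you sorting through mostly empty circles.

Amplify about 1 kb from each edge of the locus, within one restriction fragment and retaining the outer genes' upstream regions. Keeping their native orientation, build this order in a cassette-free backbone: left arm, ADH1 promoter, short linker with a unique cut site, URA3, right arm.

Cut the linker and add 0.1–0.2 µg vector and 2–4 µg digest to the spheroplasts. Plate for the backbone marker on 1 mg/ml 5-FOA. Cells that merely rejoin the cut express URA3 and die, while those that acquire the locus lose URA3 and grow.

Experience with this arrangement is limited and comes from Streptomyces, so judge it in your organism by PCR across both ends and the centre, followed by restriction mapping.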